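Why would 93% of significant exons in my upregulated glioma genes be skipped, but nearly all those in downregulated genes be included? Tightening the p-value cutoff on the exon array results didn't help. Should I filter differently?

That pattern is almost certainly an artifact of the splicing index, but check how the arrays were summarized before changing filters. The index assumes that every probeset changes in proportion to its gene. One that lags looks skipped when the gene goes up and included when it goes down. The bias is reproducible across samples, so a tighter p-value simply keeps the most consistent artifacts.

My first suspect is PLIER for exons paired with IterPLIER for genes. IterPLIER tends to give larger changes, probably because it favors bright probesets, so exons lag across the board and expression filters won't fix it. If that's your pairing, run apt-probeset-summarize -a rma twice, with core probesets (-s) for exons and core meta-probesets (-m) for genes. The output is already log2.

The other likely cause is probesets near background, either because the probes are poor or the exon is barely expressed. Next come cross-hybridizing probes, whose signal comes from elsewhere, and then saturated ones. To tell them apart, plot each hit's own log2 fold change against its gene's, colored by intensity. Unresponsive probesets form a horizontal band near zero, with dim ones pointing to background and very bright ones to saturation or cross-hybridization.

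Either way, use core probesets, dropping those annotated as cross-hybridizing. Require detection above background (DABG p below 0.05) in at least half the samples of one group for each exon, and require the gene to be expressed in both groups. Don't demand exon detection in both, or you will lose real on/off events. Apply an FDR of 0.05 with an absolute log2 index of at least 0.5 to 1.

Afterward, plot the index against gene fold change, where the slope should be close to flat. If it isn't, set aside genes changing more than about threefold, or twofold if the bias persists, or fit a smooth trend and rank exons by their residuals. Review the excluded genes separately, favoring exons that move opposite to their gene or change more than it does, since an unresponsive probe can do neither.

Removing the bias doesn't make individual calls reliable, so confirm about ten candidates by RT-PCR with primers in the flanking exons. If your controls are normal brain, bear in mind that even confirmed events may reflect fewer neurons in the tumor, so check them against neuronal and glial splicing data.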